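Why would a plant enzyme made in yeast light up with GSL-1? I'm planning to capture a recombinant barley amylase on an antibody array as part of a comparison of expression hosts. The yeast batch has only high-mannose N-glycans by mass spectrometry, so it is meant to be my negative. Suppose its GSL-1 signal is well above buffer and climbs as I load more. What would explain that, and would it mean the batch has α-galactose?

That signal alone would not establish α-galactose. GSL-1, ECL and EEL can all bind denatured human GGT1 from Pichia on sandwich arrays, although its detected N-glycans are high-mannose. Your amylase could be a similar case, but not every lab gets the same result.

The reason is unknown. The lectins might cross-react with high-mannose glycans, or they might recognize something N-glycan analysis misses, such as O-linked sugars or accompanying yeast material.

Confirm the binding with triplicates of your batch, a known positive and buffer at two or three inputs, checking equal capture with an antibody. If the sugar assignment matters, compare α-galactosidase, Endo H and mock digests. Loss with galactosidase points to real galactose, loss with Endo H alone implicates high-mannose glycans, and persistence after verified digestion points elsewhere.

Whatever the cause, a cutoff taken from a binding control can hide true positives. The first substitute to try is your test protein after verified α-galactosidase digestion. If the yeast signal holds up, drop that batch as your GSL-1 negative and adopt the substitute only if it reads at background in the same test.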